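Dear colleague,

A hasty reader would call the slow start of human UDP-glucose dehydrogenase an intrinsic property. In fact, enzyme made in bacteria carries a bacterial mimic of its inhibitor through purification, so the supposedly uninhibited sample is already inhibited.

Similarly, tobacco extract can incorporate an unnatural amino acid into protein without the engineered enzyme supplied for that purpose, probably using enzymes of its own. In neither case does adding nothing mean that nothing is there.

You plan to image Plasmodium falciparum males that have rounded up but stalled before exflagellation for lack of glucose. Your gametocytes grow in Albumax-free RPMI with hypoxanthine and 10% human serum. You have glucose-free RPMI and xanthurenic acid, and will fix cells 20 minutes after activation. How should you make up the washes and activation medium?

Copying your culture recipe would likewise bring along biological material with its own stock of the omitted factor. Here, serum would provide about 500 µM glucose, and your "starved" males would exflagellate normally.

Unlike the bound inhibitor, however, serum shouldn't be removed completely. Without it, exflagellation is erratic even in plentiful glucose, so you couldn't attribute an arrest to starvation.

Keep 0.1% serum, which adds about 5 µM glucose against a half-maximal requirement near 100 µM. Use it for three quick washes at 37°C and for room-temperature activation. Prepare a matching sample with 2 g/L glucose, and confirm that it exflagellates fully while your deprived males only round up.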